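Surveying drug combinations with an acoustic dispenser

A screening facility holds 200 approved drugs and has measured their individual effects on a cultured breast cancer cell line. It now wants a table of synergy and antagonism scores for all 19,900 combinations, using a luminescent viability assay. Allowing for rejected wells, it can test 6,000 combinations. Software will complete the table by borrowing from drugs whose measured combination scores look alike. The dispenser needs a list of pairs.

A table hastily completed from 6,000 random pairs risks borrowing scores from the wrong drugs. Two drugs can be compared only through partners tested with both. For N drugs at coverage f, scattering supplies about Nf² such partners, here just 18, so unrelated drugs may look alike by chance. This is the likely reason that testing a reference panel against everything can work better once half or more of the table is missing.

1. Calculate usable coverage. Scatter at 60% or above, prefer a panel at 50% or below, and regard the interval as undecided. This facility has 30%.
2. Set aside a validation allowance, say 400 combinations.
3. Find the largest m for which m(N − m) + m(m − 1)/2 fits the remaining 5,600. Thirty drugs cost 5,535 combinations and raise the shared partners from 18 to 30.
4. Choose those drugs at random and combine each with all 199 others. Draw the validation pairs randomly from among the remaining 170 drugs.
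5. Rank each drug's neighbors by Euclidean distance over shared partners, divided by the square root of their number.
6. For combination A–B, take A's scores with the five closest neighbors of B tested against A, and the corresponding five for B. Add 25 scores between their neighbors, descending both rankings to bypass gaps.
7. Fit a linear regression on these 35 features using measured combinations, and predict the rest.
8. Correlate predictions with the validation scores, having excluded those from distances, features and fitting. Cross-validation on panel pairs alone may misrepresent the untested block.

Expect accuracy to fall with coverage under either layout, and be cautious about drugs resembling no panel member. The thresholds are approximate and come from genetic interaction mapping, where results are themselves mixed. If a comparable dense drug table exists, mask it repeatedly both ways at 30% coverage to estimate the benefit before dispensing.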